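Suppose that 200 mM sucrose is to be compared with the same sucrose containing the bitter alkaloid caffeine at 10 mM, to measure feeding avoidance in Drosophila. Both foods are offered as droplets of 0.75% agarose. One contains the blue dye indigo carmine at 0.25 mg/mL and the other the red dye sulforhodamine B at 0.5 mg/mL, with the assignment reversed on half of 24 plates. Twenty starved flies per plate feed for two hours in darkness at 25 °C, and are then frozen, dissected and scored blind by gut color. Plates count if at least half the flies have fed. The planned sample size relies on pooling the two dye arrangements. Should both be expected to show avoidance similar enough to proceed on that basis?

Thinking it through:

Pooling works if the dyes mainly report what was eaten, without greatly changing the response to caffeine. Could either dye take caffeine out of play? Caffeine stacks with aromatic molecules in water, so the amounts are worth comparing. Indigo carmine, at about 466 g/mol, comes to 0.54 mM, and sulforhodamine B, at about 580 g/mol, comes to 0.86 mM. Even complete one-to-one binding would leave roughly 9.5 and 9.1 mM caffeine free. That difference is too small to separate the arrangements appreciably.

Might the flies prefer one dye? Darkness removes color as a cue, leaving taste. A faint taste could matter when flies choose between weak, nearly identical sugars, but here each dye is below 1 mM against 200 mM sucrose and 10 mM caffeine. A modest preference for red would weaken avoidance when caffeine is red and strengthen it when caffeine is blue. With twelve plates each way, those shifts largely cancel in the mean and add only a little spread.

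What about so much sugar masking the bitterness? Hungry flies do tolerate more bitterness in sweet food, so avoidance may be incomplete. However, equally sweet food without caffeine is a short walk away, and rejecting a droplet costs almost nothing. Any masking also applies to both arrangements, so it gives me no reason to expect them to diverge.

Could scoring favor one color? A small red meal might be easier to see than a small blue one, shifting a few calls between mixed and pure. But starved flies should take substantial meals of this sucrose, dissection removes the obscuring cuticle, and both sulfonated dyes stay largely within the gut. Two hours followed by freezing should leave plenty to see, and most plates should clear the feeding threshold.

I am fairly confident that both arrangements will show avoidance similar enough to pool. Go ahead with the 24 plates as planned.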